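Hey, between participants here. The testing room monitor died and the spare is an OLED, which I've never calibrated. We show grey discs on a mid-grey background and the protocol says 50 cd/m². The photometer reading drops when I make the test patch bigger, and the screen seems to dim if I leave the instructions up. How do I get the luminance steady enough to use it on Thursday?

You're almost certainly seeing two OLED protection features. The automatic brightness limiter lowers output as more of the screen lights up, and static image dimming kicks in when nothing changes. At 50 cd/m² you have a good chance of avoiding both.

Turn HDR off in both the operating system and the monitor, and enable uniform or constant brightness if it's offered. Disable eco mode, ambient light sensing, dynamic contrast, logo dimming, static screen dimming and variable refresh rate. Then lower the brightness until full-screen white is about 100 to 120 cd/m², which is below the limiter on most panels. Assuming 50 refers to the background, that leaves room for lighter discs.

Warm it up for 30 minutes, then measure your grey and your brightest disc level at about 10%, 50% and 100% of screen area. If readings agree within about 2%, the limiter is dealt with. Otherwise, lower the brightness further. Measure around 17 grey levels with a disc-sized patch on the real background and build your lookup table from those. Don't assume pixel value 128 is half luminance, as it's usually nearer 22%.

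Static dimming can't always be switched off, and small discs may not count as a change of image. Run a full dummy session with the photometer on the background, reading every 30 seconds and including your longest instruction screen. If it dims, time the onset and insert a brief full-screen change well before that, during breaks or between trials, followed by a few seconds of grey for readaptation. Keep instructions on the same grey, and run any pixel refresh before participants arrive so it doesn't interrupt them.

If it won't hold within a few percent by Wednesday, borrow any ordinary LCD and calibrate that, with dynamic backlighting off. Either way, record which participants used which display, and don't test today's next person on the OLED before you've checked it.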